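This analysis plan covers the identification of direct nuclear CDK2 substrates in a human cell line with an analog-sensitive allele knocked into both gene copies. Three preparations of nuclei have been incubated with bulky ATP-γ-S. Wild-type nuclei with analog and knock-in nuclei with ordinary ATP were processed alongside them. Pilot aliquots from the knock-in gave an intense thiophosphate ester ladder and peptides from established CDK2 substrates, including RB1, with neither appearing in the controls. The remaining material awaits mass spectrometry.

These data arise when the engineered kinase transfers thiophosphate from an analog that other kinases use poorly, marking its substrates for capture. Yield therefore depends on having enough active enzyme and enough unoccupied sites. Where either is lacking, even an inhibitor-responsive knock-in can give faint labeling and miss established targets. The response then is to express more analog-sensitive kinase and verify partner binding.

Here, the pilot shows strong, specific labeling and recovery of known substrates at endogenous expression. We will therefore analyze the existing knock-in samples as prepared. Adding kinase would introduce a risk of nonphysiological labeling with no shortfall to correct.

We will retain sites identified in all three preparations and discard any seen in either negative control. Retained sites will be compared with phosphoproteomics of inhibitor-treated cells, including a treatment that also covers CDK1, since compensation could conceal a response. Priority candidates will be tested with purified CDK2–cyclin complexes. Proteins missing from the final list will be reported as undetected, with no claim that CDK2 cannot phosphorylate them.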